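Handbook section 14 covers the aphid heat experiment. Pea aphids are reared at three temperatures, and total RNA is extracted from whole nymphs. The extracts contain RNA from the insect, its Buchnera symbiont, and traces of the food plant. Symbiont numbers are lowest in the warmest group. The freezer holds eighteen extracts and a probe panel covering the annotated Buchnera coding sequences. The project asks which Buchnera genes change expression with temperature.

The usual approach is to capture directly from total RNA libraries, and its weakness appears with eukaryotic targets. There, rRNA carryover can leave only 20-30% of target-mapped reads countable, against about half with prior poly(A) selection. Our only target is a bacterium, so proceed as usual.

1. Build one total RNA library per extract and capture it. Poly(A) selection would discard most bacterial messages.
2. Confirm that the panel matches the counting annotation, because genes without baits mostly disappear. Screen it against aphid and Buchnera rRNA, and leave genes overlapping rRNA uncounted.
3. Set depth to desired counts / (target-mapped fraction × 0.9), adding a margin for duplicates. The 0.9 is the expected bacterial coding share.
4. Run the extract with the fewest symbionts first, because capture performance differs between labs. Align to aphid, plant, and symbiont together, retaining multimappers so that rRNA stays visible. Revise depth from the observed fractions.
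5. Plot detected genes against subsampled depth for the finished run. A plateau indicates that more reads would reveal few additional genes.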